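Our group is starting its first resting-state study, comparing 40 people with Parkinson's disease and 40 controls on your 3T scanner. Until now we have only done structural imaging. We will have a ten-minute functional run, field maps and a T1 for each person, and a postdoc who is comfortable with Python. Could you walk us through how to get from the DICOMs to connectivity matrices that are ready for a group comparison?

I would convert to BIDS, preprocess with fMRIPrep, then denoise and build matrices in Nilearn. Try the whole route on two or three people first.

Convert with dcm2bids or HeuDiConv and run the BIDS validator. Check slice timing, phase encoding direction and that the field maps are linked to the functional run, or distortion correction may be skipped. Run MRIQC, then one fixed fMRIPrep container version, allowing roughly eight cores, 16 to 32 GB and several hours per person. Inspect every report.

In Nilearn, regress out 24 motion parameters, white matter and CSF signals, filter at about 0.01 to 0.1 Hz, and censor volumes with framewise displacement above 0.3 mm. The load_confounds function supplies the regressors and censoring mask. Require at least five retained minutes, and repeat with global signal regression as a sensitivity check. XCP-D is a good alternative if you prefer a packaged pipeline.

Extract unsmoothed time series from the Schaefer 200 atlas plus a subcortical atlas, since the basal ganglia matter here. Compute Pearson correlations and Fisher transform them.

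Across participants, correlate each connection with mean displacement and with the proportion of volumes retained, since heavily censored people can have ordinary motion in their remaining volumes but biased connectivity. Both sets of correlations should resemble those from shuffling participants. If either does not, revisit denoising or exclusions first. Then compare groups with age, sex and mean displacement as covariates, using false discovery rate correction or the network-based statistic.

Fix exclusion rules beforehand, as patients may move more. Standardise medication state and record the time since the last dose, because levodopa changes connectivity.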